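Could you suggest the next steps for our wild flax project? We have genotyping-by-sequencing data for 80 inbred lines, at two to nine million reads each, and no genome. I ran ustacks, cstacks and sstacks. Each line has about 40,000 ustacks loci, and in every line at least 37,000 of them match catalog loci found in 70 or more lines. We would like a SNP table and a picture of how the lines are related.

More than nine in ten of each line's loci already match widely shared catalog entries, even in your deepest libraries. That tells me your merge worked, so keep the catalog.

In some datasets, cstacks silently sheds shared tags, especially at high coverage. Samples then have plenty of loci individually but few in common, and the remedy is to recluster their pooled consensus sequences with ustacks at a minimum depth of one. Your counts leave very little for that to recover.

I would finish the ordinary pipeline:

1. Run tsv2bam and gstacks, if you are using Stacks 2, followed by populations to export a VCF.
2. Filter on genotype depth, missing data and minor allele count.
3. Inspect loci that are heterozygous in many lines, since these often represent merged paralogs in inbred material.
4. Keep one SNP per locus and calculate principal components and pairwise distances.

Finally, check that the main groupings do not simply follow sequencing plate or read count before interpreting them as relationships among your lines.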